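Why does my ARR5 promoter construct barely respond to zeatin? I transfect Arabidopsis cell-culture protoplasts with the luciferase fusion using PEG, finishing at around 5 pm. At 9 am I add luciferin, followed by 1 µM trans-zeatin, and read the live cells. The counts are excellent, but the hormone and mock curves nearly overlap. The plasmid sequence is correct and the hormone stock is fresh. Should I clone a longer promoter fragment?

Change your timetable before recloning. Your cells have had 16 hours to make luciferase without hormone, and that enzyme is probably drowning out the response. The larger the background shared by both groups, the closer their ratio gets to one, even after baseline normalization.

Finish the washes at 10 am and hold the cells at roughly 25°C. At 4 pm, distribute each transfection among mock and hormone wells, at least four of each, and add 200 µM D-luciferin. Take readings every 5 minutes to verify that they start alike. At 5 pm, add your zeatin or mock, restart the reader immediately, and let it run for up to 10 hours. A fast promoter should peak around 6 to 7 pm. From the areas under the curves after dosing, report treated/mock and treated − mock.

Expect lower counts with better separation. The 6-hour rest is based on just one culture, so try 4 and 8 hours as well. You can also measure endogenous ARR5 by qPCR. Native targets remain inducible after an overnight rest, so a transcript rise alongside flat luminescence points to a masked reporter.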